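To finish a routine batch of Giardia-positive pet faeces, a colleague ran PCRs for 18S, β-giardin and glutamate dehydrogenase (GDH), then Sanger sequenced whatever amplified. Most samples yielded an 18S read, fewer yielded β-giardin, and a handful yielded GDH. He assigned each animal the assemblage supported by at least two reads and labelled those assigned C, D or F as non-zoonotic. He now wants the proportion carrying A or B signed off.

Change "non-zoonotic" to "undetermined" wherever the label rests on 18S and β-giardin alone. These assays share a tendency to miss B when another assemblage is present. Both can therefore return the same flawless host-adapted sequence from a co-infected animal, and an empty GDH lane does nothing to close that gap.

Next, undo the two-read rule. Different PCRs favour different templates, so a lone A or B may be the only sign of a mixed infection. Write down all assemblages seen in each animal. Retest surprising calls, bearing in mind that recombination or contamination can also make loci conflict.

Then complete the bench work. Check that the 18S screening amplicon spans the 5′ sites needed to recognise F. Pursue all three loci in every sample, even where two already match. GDH earns its place despite poor yield because it can pick up otherwise invisible B. If it keeps failing, assemblage-specific PCRs or triose-phosphate isomerase are sensible candidates to validate.

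Now classify again. An animal is "yes" when any locus dependably shows A or B. It is "no", in the sense of none detected, only when tests capable of finding both within mixtures have worked and shown neither. The remainder stay undetermined.

Check that capability locally, since knowledge of these biases rests on small numbers and the pattern may depend on primers. Within each host species, calculate for every assay and assemblage: relative detection = samples positive by that assay ÷ samples positive by any assay. The ratio is optimistic, as infections that escape every assay never enter the denominator. Mixing known DNAs tests the panel more directly. Detection rates from elsewhere should not serve as correction factors.

Finally, give the A or B proportion as a lower bound, accompanied by the number of unresolved animals. It describes carriage of potentially zoonotic types and does not establish spread to humans.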